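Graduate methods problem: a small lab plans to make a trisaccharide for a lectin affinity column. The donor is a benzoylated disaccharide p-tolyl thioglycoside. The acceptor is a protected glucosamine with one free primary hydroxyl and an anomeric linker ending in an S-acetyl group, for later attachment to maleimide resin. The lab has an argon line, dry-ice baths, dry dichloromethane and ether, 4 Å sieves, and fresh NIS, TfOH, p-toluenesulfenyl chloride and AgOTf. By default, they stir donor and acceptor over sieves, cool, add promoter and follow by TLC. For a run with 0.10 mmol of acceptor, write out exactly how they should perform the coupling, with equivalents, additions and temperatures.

Your donor's 2-O-benzoate should secure the 1,2-trans linkage, and the primary hydroxyl should react readily. Moisture matters, since 2 mg of water matches your acceptor, but argon and sieves handle that.

The harder issue is that your flask contains two sulfurs in nearly equal amounts. A thioester is much less nucleophilic than an ordinary sulfide, but benzoylation also deactivates your donor. With NIS/TfOH, the linker would face excess iodinating agent for tens of minutes, probably between −20 and 0 °C, and oxidative cleavage would destroy your attachment point. I can't put a reliable number on that competition, and the thioacetate might survive. However, p-toluenesulfenyl chloride with AgOTf consumes the donor within minutes in the cold, so you can use up a stoichiometric dose before the linker ever enters. The remaining ditolyl disulfide and silver salt are much less threatening at low temperature.

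Stir the donor (0.12 mmol, 1.2 equivalents) with 300 mg of activated sieves in 3 mL dichloromethane under argon for 30 minutes, then cool to −78 °C. Add AgOTf (77 mg, 0.30 mmol, 3 equivalents) in 1.5 mL ether, shielded from light. After ten minutes, add p-toluenesulfenyl chloride (19 mg, 0.12 mmol, 1.2 equivalents) directly into the solution so it doesn't freeze on the wall. Allow five to ten minutes for the orange colour to fade, and confirm donor consumption by TLC.

Only then add the acceptor (0.10 mmol) dropwise in 1 mL dichloromethane. Stir for fifteen minutes, then warm to −10 °C over about two hours, following by TLC. The liberated acid should rearrange any orthoester. Quench with cold aqueous bicarbonate, filter through Celite, separate, dry and chromatograph.

Premixing carries a plausible and easily avoided risk of losing the linker, so use this preactivation sequence, with no excess of sulfenyl chloride over donor.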